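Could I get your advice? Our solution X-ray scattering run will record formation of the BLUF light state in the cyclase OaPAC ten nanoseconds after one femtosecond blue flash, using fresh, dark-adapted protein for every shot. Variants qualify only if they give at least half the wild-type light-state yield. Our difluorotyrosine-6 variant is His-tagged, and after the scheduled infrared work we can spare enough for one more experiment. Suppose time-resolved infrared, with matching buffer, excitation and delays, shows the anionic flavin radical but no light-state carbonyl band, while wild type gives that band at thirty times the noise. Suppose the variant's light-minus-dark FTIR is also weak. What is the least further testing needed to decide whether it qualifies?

The threshold gives me a number to work with. Wild type shows its carbonyl band at thirty times the noise, so a variant with half the yield should show it at about fifteen. For an absent band to mislead me, something would have to hide most of a large signal.

What separates these samples besides the fluorines? The variant could have lost flavin or folded poorly during preparation, but its anionic radical tells me that flavin is present, absorbs the flash and accepts an electron. Modest differences in concentration would not turn fifteen times the noise into nothing. The His tag might affect its behaviour, yet the tagged protein is the candidate for the beam, so removing the tag would test a different candidate.

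Could the light state form with its band somewhere else? The marker reports hydrogen bonding to the flavin carbonyl, and fluorinating the tyrosine might shift it slightly, but hardly out of the recorded spectrum. A more acidic tyrosine disrupting the proton transfers after electron transfer explains the result more naturally.

I would distrust the weak FTIR on its own, because a light state that recovers quickly barely accumulates under steady illumination. The time-resolved measurement does not depend on accumulation, however. A state that forms late, decays very early or needs repeated flashes could escape it, but would be equally useless ten nanoseconds after a single flash on fresh protein. With buffer, excitation and delays matched, I am already measuring what the selection rule asks about, and I cannot see a result from the spare material that would overturn it.

No further testing is needed. On these results the variant does not qualify, and I am confident its yield under the run's conditions is well below half that of wild type. Leave it out of the scattering run and keep the remaining protein.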